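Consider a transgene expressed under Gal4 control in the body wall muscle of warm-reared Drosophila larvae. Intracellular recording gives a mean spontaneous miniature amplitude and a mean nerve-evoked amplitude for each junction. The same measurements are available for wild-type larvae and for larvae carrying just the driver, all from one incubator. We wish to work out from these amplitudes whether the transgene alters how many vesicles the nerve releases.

Divide experimental quantal size and content by the driver-only values, obtaining m and q. Since evoked amplitude is approximately size times content, its relative value is mq, and full compensation requires q = 1/m.

This denominator matters because the driver itself scales size by some factor d, which compensation answers with 1/d. If d is two-thirds, release starts at 1.5 times wild type. Abolishing compensation returns it to 1, so requiring differences from both controls hides the defect. Measure d yourself, as estimates are sparse. Because heat also limits compensation, retest failures at 25°C with expression verified.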